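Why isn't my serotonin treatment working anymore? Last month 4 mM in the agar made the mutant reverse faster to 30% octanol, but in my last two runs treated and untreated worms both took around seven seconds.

My best bet is degraded serotonin, since it oxidizes readily in solution and in plates. In order, I'd check:

1. The drug and plates. Dissolve serotonin fresh, add it to agar cooled to about 55 °C, keep plates dark and use them within a day. Replace discolored powder. Check the salt too, because weighing creatinine sulfate as though it were hydrochloride roughly halves the dose.
2. Food and timing. Carried-over bacteria can speed up untreated worms and hide the effect. Transfer young adults through an intermediate unseeded plate, and match last month's time off food and drug exposure.
3. The octanol and conditions. Make the 30% dilution fresh in ethanol daily, keep it capped, and match plate dryness and room temperature.

Last month's raw times help separate these. If untreated worms took about seven seconds then too, suspect the drug. If they were slower, suspect food carryover or stronger octanol.

Next run, test N2 and the mutant blind, about 20 each, on food, off food, and off food with fresh serotonin. N2 should respond in roughly three to five seconds with food or serotonin, and eight to ten without. If only food works, buy new serotonin. If neither works, replace the octanol and check conditions. If N2 behaves but the mutant doesn't, thaw a fresh stock and grow it unstarved for a few generations.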